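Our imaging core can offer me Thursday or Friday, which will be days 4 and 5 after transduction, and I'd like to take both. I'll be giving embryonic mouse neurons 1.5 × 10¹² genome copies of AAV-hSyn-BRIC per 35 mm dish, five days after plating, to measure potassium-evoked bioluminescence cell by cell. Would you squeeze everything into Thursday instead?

I would use both days. Friday would be a problem with Orange CaMBI 110, which at that dose forms widespread fluorescent puncta by the fifth day, with little light or response from punctate neurons. Your vector carries BRIC, and BRIC doesn't develop puncta under this protocol.

At each session, add 100 µM diphenylterazine, take a baseline, and stimulate with potassium at about 30 mM final. Divide any experimental groups evenly between the sessions, as you normally would, and confirm Thursday and Friday with the core.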